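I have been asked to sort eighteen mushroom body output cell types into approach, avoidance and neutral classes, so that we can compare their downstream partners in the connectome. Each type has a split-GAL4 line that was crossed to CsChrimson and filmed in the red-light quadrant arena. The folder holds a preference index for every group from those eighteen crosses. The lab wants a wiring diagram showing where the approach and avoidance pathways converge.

I should get matched empty split-GAL4 data and assign classes by each line's difference from that control before drawing any wiring. Such controls can seek out red light with no target neurons activated. If ours scored +0.25, say, an inert line would land in my approach class, while a line at zero would be labelled neutral despite an effect of −0.25. The diagram would inherit both mistakes.

I will request a cross of both empty hemidrivers, ideally at our lines' insertion sites, to the same CsChrimson stock. Empty conventional GAL4 will not do, because it can be indifferent to light that attracts the split control. Flies without retinal would only be an extra. Since controls must be interleaved with experimental groups, the lines need rerunning too, with shared rearing, retinal feeding and illumination.

Each group will get 30 seconds apiece of acclimation, light, rest and light in the other quadrants. I will calculate PI = (lit − dark) / total and average the final five seconds of both light periods. The swap cancels a liking for one location, but a liking for light survives it.

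For each line, ΔPI is its mean minus the control mean. The standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of independent groups. After correcting for eighteen comparisons, reliably positive differences go under approach and reliably negative ones under avoidance. Neutral requires the whole confidence interval to fit inside a margin I fix beforehand. Everything else stays unclassified.

The evidence for control attraction is narrow, so I cannot borrow an offset. I will overlay our time courses and check the control across days. A known effective driver will confirm that stimulation works. Before a hit anchors the diagram, I want it repeated with another driver, ideally on another rig, and its brain and nerve cord inspected for stray expression.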